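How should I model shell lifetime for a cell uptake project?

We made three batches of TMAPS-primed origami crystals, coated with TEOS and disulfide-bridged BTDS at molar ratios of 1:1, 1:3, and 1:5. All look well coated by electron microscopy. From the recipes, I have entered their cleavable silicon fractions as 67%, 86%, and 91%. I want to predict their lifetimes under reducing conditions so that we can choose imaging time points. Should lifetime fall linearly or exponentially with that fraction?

Best answer: Neither curve is justified, because those percentages describe what you pipetted. The shells may be quite different. TEOS can govern a coating even when outnumbered five to one, most likely by forming a nonreducible network while the bulky BTDS lags behind. All three batches could be effectively permanent, and your imaging schedule would then track differences that do not exist.

Make a batch with BTDS as the only precursor after priming. It grows slowly, so use a large dose: about 1.9 µL, undiluted, per 40 µL of primed crystals at 30 nM monomers. Bring it from 4°C to room temperature in steps over about eight hours, then shake overnight. Use more BTDS and time if needed for protection.

Other groups have had mixed outcomes and few ratios are characterized, so test your blends alongside it. Treat each for three hours with and without fresh 10 mM glutathione, wash, challenge with magnesium-free Tris-acetate-EDTA for at least three hours, and image with bare and TEOS-only controls. Measure lifetimes directly for batches that disassemble only after reduction.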